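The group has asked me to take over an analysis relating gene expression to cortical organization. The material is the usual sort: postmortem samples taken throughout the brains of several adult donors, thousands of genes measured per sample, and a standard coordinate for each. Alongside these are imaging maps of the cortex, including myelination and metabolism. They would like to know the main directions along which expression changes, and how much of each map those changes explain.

A quick analysis of just the cortical samples could understate how much expression explains, and give me axes that are partly misdirected. It would look sensible, because cerebellum and brainstem seem different enough to overwhelm any fit. But cortex is relatively homogeneous, and its trends may be stretches of longer axes crossing the brain. With partial least squares (PLS) against coordinates, differences between structures become information about those axes. So I will train on everything and narrow to cortex when I map the scores.

First, I'll adjust for donors with all structures pooled. Adjusting within structures would remove the signal I want.

Second, I'll build X from centered expression and Y from standardized (|x|, y, z), so that the first coordinate measures distance from the midline.

Third, I'll set aside 30% of samples for testing and use repeated tenfold cross-validation of coordinate prediction on the rest to pick the component count, probably three. I'll test on omitted donors as well.

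Fourth, I'll refit to the complete set and multiply X by the fitted rotation matrix to obtain scores T. They should run approximately front to back, top to bottom and middle to side.

Fifth, I'll extract the cortical scores and interpolate them by distance weighting, with whatever smoothing best predicts withheld scores. Scores and imaging maps get averaged over one parcellation.

Sixth, I'll fit each map as b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, and judge it against spun maps and coordinates alone.

Seventh, I'll run the cortex-only control and bootstrap the gap in R². I need this because the evidence for the advantage is narrow, and extra samples might explain some of it.

Finally, I'll refit on genes shared with an independent adult dataset, score that dataset, and correlate regional values. In the write-up, any developmental origin for the axes will be labeled as interpretation.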